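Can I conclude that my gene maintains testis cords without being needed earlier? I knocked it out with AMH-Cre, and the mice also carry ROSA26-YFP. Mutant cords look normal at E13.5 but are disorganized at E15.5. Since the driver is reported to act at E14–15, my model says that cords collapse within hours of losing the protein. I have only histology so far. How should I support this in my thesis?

Your "within hours" depends on a date you have not measured. This driver can switch on YFP in essentially all Sertoli cells by E12.5, with protein disappearing about a day later. Your cords might survive two days without it. A published deletion date is only an upper bound on onset.

Immunostain YFP and your protein daily from E11.5 to E14.5, sexing E11.5 embryos by PCR. Include Cre-positive reporter controls with wild-type target alleles. Identify Sertoli cells by GATA4 or WT1 plus cord position, excluding the PAX8-positive rete. Per embryo, score the fraction of Sertoli cells with YFP and the fraction of YFP-positive cells without protein. Confirm excision by PCR on sorted fetal YFP-positive cells.

Measure the delay to collapse from the interval in which protein disappears. If protein is still present while cords form, this cross cannot show that it is unnecessary for formation.

Evidence for the early timing is limited and labs disagree, so check it in your mice. Even E11.5 must be shown to be negative.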